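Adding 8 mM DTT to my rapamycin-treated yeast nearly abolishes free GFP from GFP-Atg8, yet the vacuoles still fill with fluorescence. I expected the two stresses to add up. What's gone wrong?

DTT is probably blocking the digestion step. At 8 mM it can impair vacuolar proteases, so GFP-Atg8 arrives and fluoresces but stays uncut. The two stresses could still be adding up, but this blot can't tell you.

I'd check in this order:

1. Look closely at the vacuoles with FM4-64. Rapamycin alone should give a smooth glow, whereas moving dots inside suggest undigested autophagic bodies, as in pep4Δ cells. Signal mainly at the rim or outside would instead suggest that DTT is reducing delivery.

2. Wash out the DTT, keep the rapamycin, and blot at zero, one, two and four hours. Returning free GFP supports a reversible block. Avoid cycloheximide, since recovery may need new proteases.

3. Titrate DTT at 0, 1, 2, 4 and 8 mM with rapamycin fixed, and use a dose that preserves cleavage. Check viability at the top dose too.

For the additivity question, I'd switch to tunicamycin at 1 to 2 µg/ml, comparing vehicle, each drug and both. Use submaximal rapamycin or an early time point, since a full response leaves little room for an increase, and include atg1Δ as a negative control.

If you must use 8 mM DTT, compare autophagic body accumulation in a pep4Δ background. In budding yeast, DTT also sends ER whorls into the vacuole without autophagosomes, so use electron microscopy to count those separately. Pho8Δ60 won't solve this, because its activation also needs vacuolar proteases.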